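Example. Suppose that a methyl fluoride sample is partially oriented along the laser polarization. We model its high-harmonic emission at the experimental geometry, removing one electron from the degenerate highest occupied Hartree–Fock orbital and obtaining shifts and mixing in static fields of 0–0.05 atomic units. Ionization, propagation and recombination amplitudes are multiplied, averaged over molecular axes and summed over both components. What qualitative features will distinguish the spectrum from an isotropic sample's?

If this calculation converged, gave only odd harmonics for an isotropic sample and still disagreed with experiment, I would look first at the electron hole, because neither check tests the frozen Hartree–Fock description. Correlation and relaxation change the binding energy and recombination amplitudes, which could move the cutoff by a harmonic or so and shift a minimum. To overturn the qualitative picture, though, they would have to nearly erase the difference between the molecule's two ends. That is unlikely, since the lowest ionic state is reasonably described by a hole in this e pair, with the next states several electronvolts higher.

Those checks would also miss Jahn–Teller motion in the degenerate cation. Hydrogen motion during the electron's excursion of one to two femtoseconds can weaken the emission, but it acts in both samples and does not restore inversion symmetry. You already include both degenerate components and their field-induced mixing.

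Expect even harmonics to appear between the odd ones. In an isotropic sample, successive half-cycles emit equal and opposite bursts, so even orders cancel. Orientation makes those bursts differ in amplitude and phase through ionization, Stark shifts and recombination. The even orders will generally be weaker, growing roughly as the square of the degree of orientation when it is modest, and the even-to-odd ratio will vary with photon energy. The accompanying alignment will also change the odd-harmonic intensities, while the cutoff should stay about the same.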